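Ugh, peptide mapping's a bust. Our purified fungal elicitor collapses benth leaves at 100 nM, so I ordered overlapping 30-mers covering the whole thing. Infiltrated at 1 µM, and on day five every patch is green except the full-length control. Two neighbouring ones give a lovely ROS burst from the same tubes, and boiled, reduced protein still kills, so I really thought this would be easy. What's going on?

You've probably found the recognition site. A free peptide can trigger ROS without killing, even when the same stretch kills on a carrier protein, perhaps because the carrier protects it or steadies its shape. ROS takes minutes, whereas death usually needs sustained signalling. Alternatively, killing needs a longer stretch or second site, which boiling would leave intact.

Infiltrate the two positives, separately and together, at 10 and 50 µM, repeating the next day, alongside an inactive 30-mer. Collapse points to dose or persistence. Meanwhile, purify their shared stretch, plus four native residues each side, as an uncleaved His-MBP fusion. Infiltrate at 1 µM beside identically purified MBP and full-length protein. This may not work for every elicitor, but if it kills, map death with fusions and ROS with peptides.

Failing that, try one peptide spanning both, with capped ends, or agroinfiltrate tagged, secreted truncations, plus full-length protein with and without the shared stretch, and blot for expression. If the deletion still kills, ROS and death map separately.

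Do titrate both peptides against the protein in the ROS assay, since a lovely burst can hide a hundredfold potency loss.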